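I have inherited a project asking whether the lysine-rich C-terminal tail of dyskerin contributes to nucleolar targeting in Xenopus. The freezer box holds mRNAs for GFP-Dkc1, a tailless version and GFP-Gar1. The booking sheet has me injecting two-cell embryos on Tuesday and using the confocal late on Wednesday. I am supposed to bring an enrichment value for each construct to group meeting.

The natural first move is to express the full-length and tailless proteins side by side and compare their nucleolar signals. Is there any reason that would mislead me?

Dyskerin does give trouble in full-grown oocytes. Their nucleoli are finished before the mRNA arrives, and new dyskerin can fail to accumulate, probably because the old copies seldom give up their places. But Tuesday's injections go into two-cell embryos. Their nucleoli will form with my fusion already present, and the dividing cells will keep assembling complexes. That obstacle is absent, so I will follow the schedule as written.

1. I will check the deletion boundaries against the known partner-binding sites, since clipping one would make the tail look more important than it is.

2. I will inject each mRNA into a separate group of siblings at 100, 250 and 500 pg. These are only starting doses, and I will use the lowest that gives a clear image.

3. On Wednesday I will confirm that gastrulation is complete, then image the same tissue in each group with fixed settings and no saturated pixels.

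4. I will look at Gar1 and full-length Dkc1 first. Gar1 tells me that the procedure worked, and Dkc1 sets the baseline for the deletion.

5. For each unwashed nucleus, I will subtract background from the nucleolar and nucleoplasmic intensities and divide the first by the second. Values around one or lower mean no enrichment.

6. I will compare the two dyskerin constructs at similar expression levels. If the tailless protein is intact and nuclear but less enriched, I will conclude that the tail contributes to targeting.

7. If enrichment disappears, I will make a red-tagged tailless version carrying an anti-GFP nanobody and see whether GFP-fibrillarin recruits it, which tests whether it can still enter the compartment.

Both bookings can stay as they are.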